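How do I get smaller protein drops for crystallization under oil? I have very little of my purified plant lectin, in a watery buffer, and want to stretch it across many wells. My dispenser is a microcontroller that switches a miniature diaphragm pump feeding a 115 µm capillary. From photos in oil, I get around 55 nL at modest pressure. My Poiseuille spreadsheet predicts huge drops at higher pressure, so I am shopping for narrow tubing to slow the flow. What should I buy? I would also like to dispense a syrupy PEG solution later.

Best answer: Buy nothing yet. Try your highest pressure with a pulse of 10 ms or less.

Your spreadsheet assumes steady pressure, which the capillary probably never experiences while the motor is spinning up. Nothing comes out until surface tension is overcome. Driving the pump hard seems to clear that barrier promptly, whereas gentle settings need longer pulses to fire dependably and end up giving about double the smallest dose.

Practice with buffer. At full pressure, shoot five drops at 10 ms, photograph them with a scale, and work out πd³/6 for each. For reference, 363 µm means 25 nL, which is a reasonable hope. Work downward in 1–2 ms decrements until it misfires or the sizes spread noticeably, then go back one step. Turn the pressure down if it jets. There is little evidence on how well these settings transfer between devices, so recalibrate with the lectin and check fresh drops before filling a plate.

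Give the PEG its own sweep. Syrupy liquids may need full pressure to dispense reliably at all, with a minimum perhaps three times larger.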